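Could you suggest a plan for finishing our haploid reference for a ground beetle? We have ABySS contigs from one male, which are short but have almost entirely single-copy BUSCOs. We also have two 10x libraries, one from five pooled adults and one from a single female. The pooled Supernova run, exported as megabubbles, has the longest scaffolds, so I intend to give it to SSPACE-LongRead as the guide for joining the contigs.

A megabubbles export contains both haplotypes of phased regions, and scaffolding can install them as separate loci. Despite your clean contigs, expect many or most complete BUSCOs to become falsely duplicated. Pooling probably makes this worse.

Assemble the single female instead, export with `--style=pseudohap2`, and take just one of the two files. That file may still hold extra allelic copies, so check for duplicated BUSCOs, regions at half the usual read depth, and length exceeding her k-mer genome size estimate. If these indicate leftover alleles, run Purge Haplotigs and recheck before scaffolding.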